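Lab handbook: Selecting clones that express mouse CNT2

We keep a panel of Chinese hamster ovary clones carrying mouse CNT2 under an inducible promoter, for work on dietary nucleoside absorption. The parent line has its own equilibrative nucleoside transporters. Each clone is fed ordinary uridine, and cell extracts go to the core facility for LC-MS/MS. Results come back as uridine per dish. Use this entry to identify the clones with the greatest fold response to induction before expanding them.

The uridine is unlabelled, so the instrument cannot distinguish what you supplied from what the cells already held. Blocking equilibrative transport thoroughly may trap that native pool and inflate the controls. Dipyridamole can raise induced readings about twofold but controls about fourfold, making good clones look leaky. The trapping explanation is unproven, and these sizes come from a single human CNT3 system. Hamster cells may differ, so settle the inhibitor on one clone first.

1. Seed induced and uninduced cells on polyornithine-coated 60 mm dishes, which help them survive washing. Include spare dishes for protein.
2. Assign triplicates to no inhibitor, 50 nM NBMPR and 5 µM dipyridamole. NBMPR, which blocks ENT1, is the starting favourite because it tends to leave uridine controls low.
3. Add substrate-free dishes to every condition. A blank that climbs with an inhibitor points to retained native uridine.
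4. Make buffer from 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl and 1.2 mM each of KH₂PO₄, CaCl₂ and MgSO₄. The sodium drives concentrative uptake.
5. Equilibrate cells in 4 mL at 37 °C for at least 20 minutes to clear the medium. Replace with 2 mL of warm buffer containing the assigned inhibitor and 10 µM uridine, omitting uridine from blanks, for 10 minutes.
6. Rinse four times with 4 mL of ice-cold buffer to stop uptake, then extract in 1 mL of methanol.
7. Normalise to protein and calculate induced/uninduced without subtracting blanks, since subtraction can leave a denominator dominated by noise.
8. Rank the clones under whichever condition gives the highest reproducible ratio. The largest induced reading is a poor guide because it ignores the control.
9. Redo the inhibitor comparison for any new substrate, because the penalty is not universal. Gemcitabine uptake through CNT3, for example, can be resolved best with dipyridamole.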